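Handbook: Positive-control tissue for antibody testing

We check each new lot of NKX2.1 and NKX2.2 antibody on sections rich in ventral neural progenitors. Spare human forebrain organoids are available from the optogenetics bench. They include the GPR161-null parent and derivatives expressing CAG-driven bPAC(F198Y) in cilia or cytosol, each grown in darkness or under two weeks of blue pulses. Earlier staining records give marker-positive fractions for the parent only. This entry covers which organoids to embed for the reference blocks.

1. Take the parental mutant, lit or dark. It has no bPAC to oppose its excess Hedgehog signalling, so it should have the most ventral cells.

2. Leave out both illuminated bPAC lines. The cytosolic line looks usable because Hedgehog inhibition is usually attributed to ciliary cAMP. However, prolonged cAMP elevation dorsalises these organoids whether it comes from ciliary bPAC, cytosolic bPAC or forskolin. A block from either lit line could make a good antibody look faulty.

3. Use dark bPAC organoids as the reserve. Residual cyclase activity may leave them somewhat less ventral than their parent.

4. Stain siblings with a trusted antibody lot before embedding the batch. Count NKX2.1 and NKX2.2 directly and score PAX6 separately, since low PAX6 does not guarantee high ventral markers.

5. Add FOXA2 and GSX2 to label the blocks correctly. GPR161-null tissue can be hypothalamus-like despite a telencephalic protocol.

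The evidence comparing compartments is limited, and lit organoids may retain some ventral cells, so let the sibling counts settle the choice.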